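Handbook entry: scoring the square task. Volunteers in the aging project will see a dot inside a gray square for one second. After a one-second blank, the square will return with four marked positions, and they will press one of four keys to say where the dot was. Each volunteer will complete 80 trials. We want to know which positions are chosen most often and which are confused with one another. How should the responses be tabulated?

Use an ordinary four-category analysis.

1. Check the response format, because it determines the analysis. When people can place a remembered dot anywhere on a shape, fixing four attracting points in advance can hide additional clusters toward the edges and vertices. Finding those calls for serial reproduction, in which each response becomes another person's stimulus and the resulting density is mapped. Here, volunteers can only choose among four marked positions, so four categories cover every possible answer.

2. For each volunteer, cross-tabulate the position shown against the key pressed. This preserves both the preferences and the direction of each confusion.

3. Divide each cell by the number of trials showing that position, so that unequal presentation does not masquerade as a preference. Then summarize those proportions across volunteers.

4. State that the task supplied the four options, so readers understand that the results describe choices among them.

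There are no freely placed coordinates to smooth and no reason to run chains. Score the task with the four categories as they stand.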